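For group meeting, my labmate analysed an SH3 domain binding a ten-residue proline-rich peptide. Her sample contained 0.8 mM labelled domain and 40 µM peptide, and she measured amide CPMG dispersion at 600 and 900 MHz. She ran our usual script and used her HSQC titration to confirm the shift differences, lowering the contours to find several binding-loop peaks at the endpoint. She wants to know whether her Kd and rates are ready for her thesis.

Most people would likewise float the population and share one R2 between states. However, her dim endpoint peaks suggest interconverting bound conformations with elevated R2. Ignoring this can inflate Kd roughly tenfold without spoiling |Δω|.

She should extract Kd from the titration and hold pB at [S − √(S² − 4PL)]/(2P), with P = 800 µM, L = 40 µM and S = P + L + Kd. She should then refit with bound R2 floating separately. Evidence across proteins is sparse, so she should verify that high bound R2 values land on the dim peaks.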